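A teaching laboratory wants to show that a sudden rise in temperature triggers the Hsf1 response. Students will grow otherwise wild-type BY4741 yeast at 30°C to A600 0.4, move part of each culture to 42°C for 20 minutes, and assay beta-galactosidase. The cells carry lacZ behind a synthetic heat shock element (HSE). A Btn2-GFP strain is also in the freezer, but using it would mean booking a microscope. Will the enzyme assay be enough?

The signal in this experiment arises when Hsf1 drives transcription from the HSE and the cells translate the message into beta-galactosidase. The enzyme then turns colorless ONPG into a yellow product, so the rate of color formation reflects how much reporter has accumulated.

The choice of reporter matters when the stress is something other than heat. In BY4741, peroxide can induce HSE-lacZ without clearly raising tagged Btn2 or Hsp26. On thinner evidence, glucose starvation can do the reverse, most clearly in stationary phase. Laboratories differ in what they find, so anyone studying those stresses should try both reporter types under their own conditions before letting either reject a response.

This class, however, is applying acute heat to exponential wild-type cells of that strain. All three reporters respond strongly under those conditions, and any one is sufficient. The ordinary procedure applies.

1. Grow three independent cultures to the planned density, which lies within the suitable A600 range of 0.2–0.8.
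2. Split each culture. Hold one half at 30°C and give the other 20 minutes at 42°C, handling them identically in every other way.
3. Record A600, permeabilize a measured volume of cells, and add ONPG. Include a blank without cells.
4. Stop each reaction with sodium carbonate when it is pale yellow, and note the elapsed time. Spin out the debris and read A420 against the blank.
5. Calculate activity as 1000 × A420 / (t × V × A600), where t is the reaction time in minutes and V is the culture volume assayed in milliliters.
6. Divide each heated value by its matched control, and report the mean ratio and its spread. If there is no rise, check the culture density and assay reagents.

The microscope is unnecessary for this question. Run the practical with lacZ alone.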